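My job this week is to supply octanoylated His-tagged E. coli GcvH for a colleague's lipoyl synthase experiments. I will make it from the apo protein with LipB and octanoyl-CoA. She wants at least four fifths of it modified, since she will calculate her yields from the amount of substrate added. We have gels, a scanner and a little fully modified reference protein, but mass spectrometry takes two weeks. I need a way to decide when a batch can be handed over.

I can make this decision from a 12% SDS gel. The octanoyl group adds just 126 Da to roughly 16 kDa, which would normally send me to the mass spectrometry queue, yet the modified form runs clearly ahead of apo-GcvH.

The direction matters most. If I called the upper band product because product is heavier, a nearly finished batch would look like a failure, and a poor one could pass.

I will quench a sample in SDS loading buffer at 1× final and run it next to apo-GcvH and a no-enzyme control. Those two lanes mark the starting position, and the enzyme-dependent GcvH band beneath it is what my colleague needs.

By itself the gel is qualitative, and she has given me a number to meet. I will therefore also load known mixtures of apo and reference protein, including one that is 80% modified. For each lane I will calculate lower / (upper + lower) from the band intensities and use the mixtures for calibration. If the batch reaches 80% on that curve, I will hand it over. Otherwise I will incubate it further with fresh enzyme and donor and measure again.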